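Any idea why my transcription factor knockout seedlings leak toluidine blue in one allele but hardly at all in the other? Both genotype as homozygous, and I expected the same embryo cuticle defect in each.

Most likely the weakly staining allele isn't a true null. Homozygous tells you that both copies carry the lesion, but an insertion in a promoter or intron often leaves some normal transcript, and a late disruption can leave a working protein. CRISPR frameshifts can also be bypassed by exon skipping or a downstream start codon. Map both lesions relative to the DNA-binding domain, then run RT-PCR upstream of, across and downstream of each, and sequence the products. Use developing seeds if that is where the gene acts.

The next possibility is that the leaky line carries a second mutation, which is common in both T-DNA and mutagenised stocks. Backcross it to wild type and see whether staining follows your allele in about 100 F2 seedlings. Check too that the lines share an accession, since background can modify the phenotype. Less often, a truncated protein interferes with related factors and does more harm than a null, in which case heterozygotes may also leak.

Before any crossing, rule out seed batch and seedling stage. Use seed from parents grown together, sow on the same plates, and stain at the same stage, soon after the cotyledons open. Try 0.05% toluidine blue for 2, 5 and 10 minutes, scoring about 30 seedlings per line blind alongside wild type. Longer staining may reveal a mild defect in the weaker line. For a number, extract the dye from pooled shoots in 80% ethanol and read absorbance near 630 nm, normalised to seedling count.

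Seedlings can leak even when the embryo's barrier was sound, so before calling the defect embryonic, stain dissected embryos of both alleles beside wild type (one minute in 0.05% dye with 0.4% Tween 20, then five rinses). Use fully expanded ones that haven't dried, since Arabidopsis wild type only starts excluding dye around mid torpedo. If only the seedlings leak, the barrier probably fails later.

The most informative cross is between the two alleles, with each also crossed to wild type. Provided those controls stay pale, leaky F1 seedlings implicate your gene. A pale F1 is ambiguous, because a weak allele may supply enough function. The decider then is rescue of the leaky line with a genomic copy, or a fresh deletion of the whole coding region. If rescue works and the other allele retains some function, you have a useful allelic series.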